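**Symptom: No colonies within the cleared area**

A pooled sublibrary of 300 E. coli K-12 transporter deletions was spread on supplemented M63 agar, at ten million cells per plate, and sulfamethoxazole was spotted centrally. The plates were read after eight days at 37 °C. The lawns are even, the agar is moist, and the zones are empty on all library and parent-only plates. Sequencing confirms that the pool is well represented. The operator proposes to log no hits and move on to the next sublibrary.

**Assessment:** An empty sulfonamide zone misleads when it is read at around two days, because resistant cells that are still partly inhibited can need about a week to form visible colonies. These plates had eight days, so they have already been given that time.

**Action:** Log the result as proposed and proceed to the next sublibrary. No extension or repeat is called for. Record it as "no resistance detected", with the medium, temperature and duration. As with any negative screen, very small protective effects could have gone unseen.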